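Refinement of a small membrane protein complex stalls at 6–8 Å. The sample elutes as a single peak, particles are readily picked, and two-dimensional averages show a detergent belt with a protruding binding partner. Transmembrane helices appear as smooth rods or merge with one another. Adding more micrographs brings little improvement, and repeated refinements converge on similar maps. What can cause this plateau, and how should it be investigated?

The likeliest cause is poor alignment of the membrane region, because the partner is flexible or too small to outweigh the detergent belt. Mixed conformations or partial occupancy come next, then thick ice or preferred orientation.

Refine the partner and membrane region separately. If only the partner sharpens, suspect a hinge, confirm it with 3D variability analysis, and shorten the linkage or change binder. If a BRIL fusion keeps hinging and no direct binder exists, grafting a relative's nanobody-binding loop in place of a dispensable one may give a stiffer attachment, provided activity survives. If neither region sharpens, clean the particles by repeated ab initio and heterogeneous refinement, starting ab initio near 12 Å and extending to 5–6 Å, then use non-uniform refinement. Distinct states call for a stabilizing ligand, and missing partner for more binder.

Also refine the thinnest-ice subset and check directional FSC, tilting about 30° if views are missing. If nothing helps, add rigid mass, such as a Fab, before collecting more.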